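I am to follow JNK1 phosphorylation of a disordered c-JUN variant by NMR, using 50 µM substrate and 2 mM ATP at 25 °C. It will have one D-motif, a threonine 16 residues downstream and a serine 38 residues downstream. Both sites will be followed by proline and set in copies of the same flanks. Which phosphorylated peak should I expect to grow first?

The obvious worry is running out of ATP, but I have twenty times what the two sites can consume.

I am tempted to rank the targets by their distance from an anchor, although they also differ chemically. When a flexible tether brings both within easy reach, being closer may add little, and the better substrate wins. Here the D-motif is the anchor and the acceptors supply the chemical difference. If I bet on the nearby threonine, I could label my two curves backwards.

The particular fact about JNK1 is that, from roughly 13 to 43 residues downstream, order depends mainly on acceptor and flanks, with serine faster than threonine. Position matters chiefly when a site lies upstream, where it reacts very slowly. My flanks match, so I expect the distant serine to lead, though I can't say by how much.

Other labs' results are mixed, so I will check. I'll assign the peaks with single alanine mutants, fit each occupancy to 1 − exp(−kt), and confirm that both approach completion. Then I'll exchange only the two acceptors and refit, which should move the faster rate to position 16.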